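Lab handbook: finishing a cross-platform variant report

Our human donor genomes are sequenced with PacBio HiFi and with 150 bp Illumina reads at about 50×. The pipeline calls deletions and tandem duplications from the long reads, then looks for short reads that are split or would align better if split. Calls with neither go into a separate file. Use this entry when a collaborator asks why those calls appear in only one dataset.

A junction yields short-read support only if it differs recognisably from the reference and is actually read well. Either condition can fail. Expect around three quarters of unsupported duplications to have distinguishable junctions, generally with very few correct reads across them. Repeat identity matters more for deletions, but cannot be assumed there either. Steps 2 and 3 together decide the diagnosis.

1. Reconstruct each allele. Take variants at least 4 kb apart, separate long reads by allele, and build a consensus with 2 kb flanks. Require one structural variant of the expected size, at least three closely matching spanning reads, and no residual variants on that haplotype. A faulty consensus imitates both a novel junction and bad sequencing.

2. Measure distinctiveness. Align every 150 bp window crossing a breakpoint to the local reference and to that reference with only the variant introduced. Expected support (ES) is the fraction scoring better against the edited version. Below 0.3 is low, and 0.5 or more is high. This shows what perfect reads could reveal.

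3. Map the real short reads to the alleles and count breakpoint crossings free of mismatches and indels. Ordinary depth misleads because it includes noisy reads and other repeat copies. Use supported variants as the baseline, since heterozygous junctions get only about half the genome-wide depth even before errors.

4. Cross-tabulate the measures and report class fractions separately for deletions and duplications. Low ES means an uninformative junction. High ES with under five clean reads suggests poor sequencing. The problems can coexist. If both measures are high, inspect alignment and caller thresholds, because ES counts even tiny gains.

5. If an accurate sample assembly exists, simulate reads of matching length and depth. High-ES variants should gain support if sequencing was responsible.

The evidence is limited to isolated, cleanly assembled variants in little human material, so measure your own proportions. These counts do not separate dropout, base errors and mismapping, or demonstrate GC bias.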